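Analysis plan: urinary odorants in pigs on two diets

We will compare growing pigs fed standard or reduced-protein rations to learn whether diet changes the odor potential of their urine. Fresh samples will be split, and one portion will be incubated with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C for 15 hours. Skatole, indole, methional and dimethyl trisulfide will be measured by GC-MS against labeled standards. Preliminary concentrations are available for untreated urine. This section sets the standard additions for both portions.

Treated portions will receive their own standard mixture, scaled for every analyte. Methional and dimethyl trisulfide lack an obvious conjugation site, yet treatment can raise them tenfold or more. Spikes chosen from functional groups could therefore leave both above the calibration range.

We will calculate each spike as follows:

Spike (ng) = untreated concentration (µg/L) × urine volume (mL) × treatment factor.

Provisional factors will be 3 for skatole, 10 for methional, 15 for dimethyl trisulfide and 600 for indole. Untreated portions take a factor of 1. Standards will be added after incubation, and calibration will span analyte-to-standard ratios of 1:5 to 5:1.

These factors rest on limited human evidence and may not hold in pigs. We will first measure paired portions from several animals on each diet, substitute the resulting factors, and adjust spikes toward 1:1. Reserve urine will allow reruns of samples outside the range.

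Unexpected increases will be checked with enzyme-free incubations, enzyme blanks and digests containing azide. Gains in the sulfur compounds will be reported as released or formed by treatment, because their precursors are unidentified.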